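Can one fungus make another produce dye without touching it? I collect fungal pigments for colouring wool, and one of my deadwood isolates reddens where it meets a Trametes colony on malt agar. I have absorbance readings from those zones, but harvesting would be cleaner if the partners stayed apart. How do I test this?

Keep the pigment producer sparse by adding no carbon or nitrogen to the bulk agar. Cut two 15 mm wells in buffered salts agar, fill each with suitable medium, and inoculate one fungus per plug. Watch the thin mycelium facing Trametes for colour before contact.

Uniform malt agar, or even minimal agar, grows dense mats that can conceal induction, perhaps because each cell gets too little signal.

This is known only from one bacterium-fungus pair, so plate your producer alone too, checking that it spreads and that starvation doesn't redden it.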